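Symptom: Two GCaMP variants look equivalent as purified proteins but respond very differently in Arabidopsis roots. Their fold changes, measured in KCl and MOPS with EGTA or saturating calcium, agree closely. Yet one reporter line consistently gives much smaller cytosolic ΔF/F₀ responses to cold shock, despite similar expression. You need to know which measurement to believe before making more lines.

This pattern can arise because cytosol contains free magnesium and the calibration buffer does not. Millimolar Mg²⁺ binds calmodulin and can brighten the calcium-free sensor severalfold while leaving saturated fluorescence unchanged. One mutation can greatly alter this effect, so a tie in the cuvette may conceal a large difference in roots.

To check, read both proteins at equal concentration and cytosolic pH, calcium-free and saturated, each with and without 1 mM free Mg²⁺. Allow for chelation. Calculate R = Fsaturated/Fcalcium-free and M, the factor by which magnesium raises the baseline. If saturation is unaffected, magnesium divides R by M. A larger M in the weaker reporter supports this diagnosis.

Rank by R with magnesium, checking the order at 0.5 and 2 mM. Also compare saturated brightness and calcium affinity with magnesium present, since resting calcium raises F₀ too.

Evidence for the effect comes from only a few related sensors, so confirm your choice in roots, using an ionophore and cold shock, before abandoning either construct.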